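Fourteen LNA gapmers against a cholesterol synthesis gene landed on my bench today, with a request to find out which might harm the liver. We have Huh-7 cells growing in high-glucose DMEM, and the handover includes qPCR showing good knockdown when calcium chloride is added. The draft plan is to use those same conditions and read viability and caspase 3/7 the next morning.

The qPCR tells me that the oligos get in, but I also need cells that can show harm. On glucose, Huh-7 cells get enough ATP from glycolysis to ride out mitochondrial injury, so a gapmer that damages mouse liver might barely register. Galactose would make them depend on their mitochondria.

My main change is therefore the medium. I will use glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, keeping a matched glucose plate. Our low-glucose bottle is no shortcut, since it holds about 5.5 mM.

Overnight is also too short. I will pilot days two through five, titrating to 3 µM with known toxic and tolerated oligos included. After subtracting blanks, I will divide each signal by that of oligo-free cells in the same medium.

Provided untreated galactose wells stay healthy and my controls separate, I will flag dose-dependent death or caspase activation there, whatever glucose shows. Support for this with gapmers is slim, so I should also run our older compounds with known animal outcomes.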